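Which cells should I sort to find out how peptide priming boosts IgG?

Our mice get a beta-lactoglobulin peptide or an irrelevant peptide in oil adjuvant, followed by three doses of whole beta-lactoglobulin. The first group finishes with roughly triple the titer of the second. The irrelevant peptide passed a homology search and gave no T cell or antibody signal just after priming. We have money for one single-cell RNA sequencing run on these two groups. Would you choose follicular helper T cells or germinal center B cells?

Both of your groups received a peptide, so nothing shows which one moved. An irrelevant peptide can reduce the antibody response to a later protein by about threefold. You could spend your budget studying that reduction while calling it a boost. Your checks do not exclude this, because a peptide with no homology can look silent after priming and still affect the completed response. Evidence for this is limited and its frequency is unknown, so test your own regimen before sorting anything.

1. Run both peptide groups again with a concurrent group primed with adjuvant alone. This is the essential addition. Include a buffer group to measure the adjuvant's effect and, if possible, a second irrelevant peptide. Keep the protein doses identical.

2. For 80% power, allow about 16s²/d² mice per group, where s is the standard deviation of log10 titers and d is the log difference sought. If s were 0.4 and d were 0.5, you would need about eleven, plus extra for multiple comparisons.

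3. Call the mean log10 titers T for test, C for control and A for adjuvant alone. Your present gap is T − C = (T − A) + (A − C). Estimate all three contrasts by ANOVA with Tukey intervals, and take 10^difference for fold changes.

4. Accept a boost only if T exceeds both A and C. If T sits near A with C below, the control suppressed the response. Broad intervals settle neither claim.

5. At the last time point, assay responses to the irrelevant peptide itself, and compare that group's antigen-specific cytokines, including IL-17, with those of the adjuvant-only mice.

6. Measure antibodies to individual beta-lactoglobulin peptides too. Priming may increase binding to your peptide and overlapping ones while leaving the total titer unchanged.

Then choose cells to suit the effect you found, and sequence whichever group moved against the adjuvant-only group.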